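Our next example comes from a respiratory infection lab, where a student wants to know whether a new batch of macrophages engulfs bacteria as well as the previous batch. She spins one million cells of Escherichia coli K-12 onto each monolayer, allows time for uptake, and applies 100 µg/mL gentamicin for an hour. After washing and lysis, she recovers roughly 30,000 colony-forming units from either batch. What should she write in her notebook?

Before trusting two similar counts, ask whether something could have flattened a difference. With Bordetella bronchiseptica, that would be a serious concern. Its toxicity encourages a brief antibiotic step, and clearing it in half an hour can take about 1 mg/mL. With perhaps one bacterium in ten thousand recovered from inside cells, a few survivors outside can dominate the plate. Spinning it onto macrophages also hastens the damage that lets the drug in.

But look at what she put in the wells. K-12 is a harmless laboratory strain of an enteric species, and an hour at 100 µg/mL is a well-established way to kill it. It does not rapidly destroy macrophages, so her spin simply synchronizes contact. She has no reason to raise the dose or give up the centrifuge.

She should therefore do the ordinary calculation. Divide 30,000 by one million and multiply by 100, giving 3% recovery for each batch. If her replicates agree, she can record that the batches perform comparably and start using the new cells.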